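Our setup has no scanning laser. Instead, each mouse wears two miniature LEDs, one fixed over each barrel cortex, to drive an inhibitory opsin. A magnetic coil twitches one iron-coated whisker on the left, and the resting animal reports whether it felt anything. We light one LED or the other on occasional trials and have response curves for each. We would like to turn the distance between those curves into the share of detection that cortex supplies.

The two LEDs are never on together. Every lit trial therefore both removes activity and makes the hemispheres unequal, whatever the light source.

To see the consequence, write the unlit log odds of "yes" as c + gA, where A is amplitude. Suppose that silencing the right, contralateral cortex removes a fraction f of the gain g. Suppose also that asymmetry, perhaps acting through competing downstream circuits, pushes toward "no" by u when the right is silenced and toward "yes" by v when the left is.

- Contralateral light gives c − u + g(1 − f)A.
- Ipsilateral light gives c + v + gA.

The curves differ by u + v + gfA, which can be large even when f is zero. The ipsilateral curve is thus no neutral reference, and substituting the unlit curve still leaves u.

If the pushes add, lighting both LEDs gives c + (v − u) + g(1 − f)A. When they match, only the sensory loss survives. The procedure follows from this.

1. Map the whisker's representation and its counterpart, and confirm that the LEDs cover them.
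2. Interleave right, left, both, off-brain light and darkness at every amplitude, including zero.
3. Keep each LED's output the same alone and paired, and record to confirm suppression. Incomplete silencing can make f look too small.
4. Fit log odds = b0 + b1A per condition, and tabulate false alarms and d′ = z(hit rate) − z(false-alarm rate).
5. Check that b0 and false alarms move oppositely with single LEDs and match darkness with both. Laboratories have obtained mixed results, so u = v needs testing.
6. If it holds, estimate f = 1 − b1(both)/b1(dark). Plan enough animals for a small value, which real unilateral fits can miss.
7. Swap response ports in some mice. A decision bias follows the answer's meaning, while a motor bias follows direction.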